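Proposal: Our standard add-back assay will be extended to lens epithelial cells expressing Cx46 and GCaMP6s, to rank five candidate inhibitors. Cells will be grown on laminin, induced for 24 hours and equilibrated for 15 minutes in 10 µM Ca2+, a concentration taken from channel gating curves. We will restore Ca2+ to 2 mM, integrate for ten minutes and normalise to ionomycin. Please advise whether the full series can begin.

Review: A condition has been optimised for one molecule, while the endpoint sums the behaviour of a living cell over minutes. Cells can contribute much of such a signal themselves, and the best condition for the molecule may suppress their contribution. Measurements of the molecule alone would give no warning.

The molecule here is Cx46, and the vulnerable contribution would be any secondary Ca2+ rise. In Cx26-expressing keratinocytes, a slow wave following the first spike dominates the area, and reducing preincubation Ca2+ from 60 to 20 µM can eliminate it. Drained stores are one untested explanation. I don't know whether these lens cells have such a wave. If so, 10 µM might compress the responses until strong and weak inhibitors look alike.

Please run a pilot first, equilibrating separate cultures at 10, 20, 60 and 100 µM, each with and without an established blocker. Keep the 2 mM add-back and examine the entire trace for a delayed peak. If one appears, choose a starting concentration that preserves it, even where the gating curves predict fewer open channels. Whether or not it appears, rank the inhibitors at the concentration that best separates blocked from unblocked areas.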